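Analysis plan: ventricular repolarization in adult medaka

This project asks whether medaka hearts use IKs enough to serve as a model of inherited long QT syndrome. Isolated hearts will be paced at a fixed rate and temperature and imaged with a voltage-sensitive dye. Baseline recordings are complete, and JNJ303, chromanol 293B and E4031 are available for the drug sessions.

An increase in duration at 80% repolarization (APD80) will not by itself count as evidence of IKs. In adult zebrafish, 10 µM JNJ303 prolongs APD80 while barely inhibiting Kv7.1/KCNE1, whose IC50 lies above 100 µM. That response is probably off-target. Medaka may differ, so each candidate blocker will face three tests.

The first endpoint will be the change in APD80 − APD25 per heart, averaged over about ten beats and compared with time-matched vehicle controls. IKs inhibition predicts an increase, although IKr inhibition does too.

The second will be percentage prolongation during continued IKr block, calculated as 100 × (APD80 in both drugs − APD80 in E4031)/APD80 in E4031. Pretreatment will start from the zebrafish conditions of 10 µM for 30 minutes, with stability confirmed. IKs inhibition predicts a larger percentage than the candidate gives alone.

Finally, we will voltage clamp oocytes expressing medaka Kv7.1, with and without KCNE1, to verify block at our working concentrations.

We will credit IKs only when all three agree. Early prolongation with an unchanged late phase will be reported as suggesting another target, noting that small late effects could be missed.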